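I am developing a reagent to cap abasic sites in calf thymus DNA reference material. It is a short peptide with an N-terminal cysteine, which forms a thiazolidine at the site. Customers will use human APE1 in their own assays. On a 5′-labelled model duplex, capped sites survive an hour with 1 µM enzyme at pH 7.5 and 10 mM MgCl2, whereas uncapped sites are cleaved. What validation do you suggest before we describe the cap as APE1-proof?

Challenge the cap at low magnesium. Peptide-thiazolidines can withstand micromolar APE1 in your buffer yet be cut by about 20 nM under nucleotide incision conditions, so a customer's assay could remove the protection.

1. Prepare two buffers: 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2, and 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2. Add 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA to each. Magnesium has the larger effect. Account for stock EDTA, which can easily bind all of the smaller amount.

2. For each 10 µl reaction, anneal 60 fmol of labelled, capped strand with 200 fmol of complement for ten minutes at 4°C. Do this immediately beforehand, because duplex formation speeds cap loss.

3. In both buffers, test 0.1 to about 600 nM APE1 at 30°C, stopping samples at 0, 5, 10, 20, 30 and 40 minutes. At low magnesium, anticipate saturation around 10–20 nM. Above your plateau, increase the time instead of the dose.

4. Alongside, run capped DNA without enzyme, capped DNA with enzyme and 10 mM EDTA in place of magnesium, uncapped abasic DNA, and lesion-free DNA.

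5. Resolve samples by 20% urea-PAGE. Measure the capped band as a fraction of its lane, since uncapped contaminants give an identical 5′-labelled product. Plot ln(fraction remaining) against time. The slope is −k, and the half-life is 0.693/k. Fit any fast early phase separately.

6. Repeat with a 3′ label. Direct incision leaves the cap on the downstream fragment, slowing it relative to the uncapped product. This also exposes exonuclease stalling at the cap, which can resemble incision with a 5′ label.

The cap is a substrate if its loss exceeds controls and that capped fragment appears. Claim resistance only if it survives excess enzyme and long incubation in both buffers while uncapped DNA is cut, and state the buffers on the data sheet. The expected concentrations rest on one short adduct in one sequence context, so check several contexts before extending any claim to genomic DNA.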